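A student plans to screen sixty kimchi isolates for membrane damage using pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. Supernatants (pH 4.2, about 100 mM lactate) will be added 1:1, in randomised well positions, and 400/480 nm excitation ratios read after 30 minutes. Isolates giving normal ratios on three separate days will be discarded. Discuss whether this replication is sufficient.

Systematic edge effects, the familiar concern with plates, are addressed by randomising positions.

However, every replicate exposes the detector to nearly undiluted material, and an interfering constituent will interfere each time. In PCR of sheep nasal swabs, for example, inhibitors in the extract can make infected animals test negative until it is diluted.

Here the spent medium could disable the reporter, so three agreeing negatives might still discard a producer. Acidic, lactate-rich supernatant can dim pHluorin2 and eliminate both excitation peaks despite the buffer. The mechanism is unknown, and in this system false positives are also possible.

Three days suffice only if each measurement is valid. The student should first neutralise supernatants to pH 6.2 with NaOH, then add a 440 nm excitation reading, with emission at 520 nm throughout. A well counts only when that reading is below the mean of those at 400 and 480 nm. Wells lacking this trough need a pH check and retesting before any isolate is discarded.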